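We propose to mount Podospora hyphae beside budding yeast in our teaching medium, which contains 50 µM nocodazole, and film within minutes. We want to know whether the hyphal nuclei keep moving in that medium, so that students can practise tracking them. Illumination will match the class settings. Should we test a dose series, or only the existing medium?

Review: Light damage would be the usual concern, but your illumination is what the class will use. More striking is a dose shared between species, since an input sufficient for one target can miss another's threshold. A vector dilution that labels hippocampal neurons can leave cerebellar ones dark, probably for this reason. Podospora bundles can likewise survive 175 µM and need about 350 µM. The cause is unknown and reports conflict, so anyone claiming microtubule independence should check with fluorescent tubulin.

You make no such claim. Bundles may well survive, but moving nuclei are equally trackable whatever carries them, and other doses cannot tell you what happens in this one. Test only the existing medium, and record whether nuclei keep moving for the length of a class exercise.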